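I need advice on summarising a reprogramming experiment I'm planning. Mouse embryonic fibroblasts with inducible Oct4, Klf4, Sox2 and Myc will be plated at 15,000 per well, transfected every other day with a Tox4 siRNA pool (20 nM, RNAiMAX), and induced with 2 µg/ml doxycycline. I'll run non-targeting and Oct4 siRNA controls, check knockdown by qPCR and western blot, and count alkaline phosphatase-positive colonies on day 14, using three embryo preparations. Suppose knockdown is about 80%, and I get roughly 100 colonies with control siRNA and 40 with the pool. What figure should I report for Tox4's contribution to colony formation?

I picture a fibroblast receiving doxycycline and then a dose of lipid and siRNA every two days. It is repeatedly stressed, but so is its counterpart given non-targeting siRNA, so that burden is largely accounted for. As it divides, it dilutes the siRNA, and cells inside dense colonies may take up less. Redosing limits that escape, which would tend to understate the effect anyway.

With less Tox4, the cell might reprogram less readily, or simply divide more slowly or die. Slower growth could explain a substantial share of the missing colonies, and an off-target effect of the pool could too. Early cell counts and individual siRNAs or a rescue would be needed to assign the mechanism. On day 14, a surviving colony can also be alkaline phosphatase-positive without being independent of doxycycline, so I would name that endpoint exactly.

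I would report about 60% fewer alkaline phosphatase-positive colonies at day 14, or 0.4 times the non-targeting control, at about 80% knockdown, calculating the ratio within each embryo preparation. I wouldn't scale this to 75% or say Tox4 accounts for 60% of reprogramming, because colony formation need not vary linearly with Tox4 and the remaining protein may support the remaining colonies.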